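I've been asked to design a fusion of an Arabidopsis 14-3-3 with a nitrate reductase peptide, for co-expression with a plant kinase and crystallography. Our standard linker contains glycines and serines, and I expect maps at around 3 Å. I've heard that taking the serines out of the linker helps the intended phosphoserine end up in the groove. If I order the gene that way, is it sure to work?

No. Removing linker serines is an untested precaution, and it may not give normal binding. It comes from one low-resolution structure of a 14-3-3σ fusion made with PKA, in which the linker runs backwards through a neighboring groove with an apparently phosphorylated serine in the pocket. My isoform and kinase differ, so I take that as a reason to check my own crystal.

The change costs almost nothing in a gene I haven't ordered yet. I'll substitute glycine or alanine for the linker serines, preserve the spacing, and leave the native residue after the conserved C-terminal tryptophan alone.

What matters most is how I read the map. Pasting in a known complex would simply return my assumption about residue and direction. Instead, I'll calculate a map with no peptide, bring up the symmetry mates, and follow each tail out from the folded domain. Every groove gets its own assignment, including the option of sulfate alone if it is in the crystallization solution.

I'll call the tryptophan zero and number my actual construct from there. Residue n must lie within 3.8 × n Å of it, alpha carbon to alpha carbon. That lets a long gap eliminate early residues, while a short gap still allows a later residue on a loop. If the motif's side chains are clear, I have my answer. If the density is vague, I'll give each candidate the same refinement in both orientations and compare omit maps.

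Should the motif fail to trace forwards, I'll locate phosphates by mass spectrometry. An unphosphorylated target means improving its phosphorylation first. With no phosphate on the linker, I'd also retrace and try sulfate-free crystals. Anything I can't check gets reported as ambiguous.

I'll order the serine-free linker now and accept the nitrate reductase model once its tail traces correctly.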